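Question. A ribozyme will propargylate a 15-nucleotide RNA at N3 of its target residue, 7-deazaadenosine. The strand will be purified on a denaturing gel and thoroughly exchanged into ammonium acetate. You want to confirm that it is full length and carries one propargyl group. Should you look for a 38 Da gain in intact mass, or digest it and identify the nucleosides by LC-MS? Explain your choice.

Model answer. A potassium adduct also adds about 38 Da, but thorough ammonium exchange deals with that concern.

The subtler issue is whether a newly modified molecule stays the same during isolation, since further reactions would deplete the expected form. With ordinary adenosine, the N3-propargyl adduct moves from +38 to +28 Da on gel purification. It probably hydrates to a +56 formamide and then deformylates, giving a clickable aminoimidazole that UV detection readily misses. Methyl and allyl adducts convert in part.

This requires a base that opens under those conditions. The target here is 7-deazaadenosine, whose propargyl adduct is known to stay at +38 Da, so simple addition gives the right expectation. Digestion would also destroy the information about strand length. Measure the intact mass, and take +38.02 Da as confirming a full-length strand with one propargyl group.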